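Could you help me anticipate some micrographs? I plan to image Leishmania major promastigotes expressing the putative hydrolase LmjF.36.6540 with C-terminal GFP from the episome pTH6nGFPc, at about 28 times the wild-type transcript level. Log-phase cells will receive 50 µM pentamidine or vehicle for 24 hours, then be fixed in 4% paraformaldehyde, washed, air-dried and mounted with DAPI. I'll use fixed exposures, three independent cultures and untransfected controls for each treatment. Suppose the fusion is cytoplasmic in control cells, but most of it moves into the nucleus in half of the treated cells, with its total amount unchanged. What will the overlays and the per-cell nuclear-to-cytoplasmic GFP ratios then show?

Pentamidine, like DAPI, binds the minor groove of AT-rich DNA, and it accumulates in the mitochondrion, so treated cells may have faint or disrupted kinetoplast staining. That would affect your ratios only if you could no longer outline the nucleus. The nucleus is much larger and should remain identifiable after washing and DAPI staining, while your treated untransfected cells will supply the appropriate green background.

The overlays should therefore show the relocation clearly. Controls will have green cell bodies with a comparatively dim nucleus. About half of the treated cells will have bright green overlapping nuclear DAPI, appearing cyan, with fainter cytoplasm. The rest will resemble controls.

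Background-subtracted mean nuclear-to-cytoplasmic ratios should be around or below one in controls and nonresponders, and roughly several-fold higher in responders, because most of the signal is concentrated in a small volume. Episomal expression will vary between cells, but largely cancels in each ratio. Plot individual cells and report the responding fraction per culture, since you should see two populations with unchanged average whole-cell fluorescence.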